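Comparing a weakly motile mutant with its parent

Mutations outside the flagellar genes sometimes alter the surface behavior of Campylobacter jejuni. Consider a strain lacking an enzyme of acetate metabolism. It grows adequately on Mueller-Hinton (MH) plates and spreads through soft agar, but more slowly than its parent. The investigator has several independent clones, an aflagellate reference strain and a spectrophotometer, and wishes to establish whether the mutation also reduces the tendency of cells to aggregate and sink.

The most consequential choice is the suspension medium. Phosphate-buffered saline (PBS) is customary and generally reveals total loss of flagella, but a strain with reduced flagellation may be indistinguishable from its parent in either PBS or unsupplemented MH broth. Adding 0.002% Tween-20 to the broth can expose the difference.

Procedure. Collect overnight growth from MH agar in MH broth. Test the parent, the reference strain and preferably three mutant clones, which guards against phase variation. In triplicate glass tubes, bring each to an OD600 of 1.0 in a final 5 mL of broth containing 10 µL of 1% Tween-20. Withdraw the uppermost 1 mL immediately and measure it against cell-free medium of the same composition. Stand the tubes in air at room temperature without disturbance. Withdraw and measure the uppermost 1 mL after 24 hours and after 48 hours. Then calculate:

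Autoagglutination (%) = 100 × (initial OD − later OD) / initial OD.

Interpretation. The 24-hour value is the primary result. The parent should settle, the reference should remain turbid, and a partly defective strain should be intermediate. A difference that disappears by 48 hours suggests slower aggregation. Good separation of the controls does not by itself establish sensitivity to partial defects.

Validation. These conditions have little support beyond a single gene, and the action of the detergent is unconfirmed. A new mutant should therefore be piloted in PBS, plain broth and supplemented broth together. Where both mutant and parent clear within a day, extra tubes are read earlier, although it is unknown whether this makes PBS adequate. Conditions are then fixed, the assay is repeated on fresh cultures, and all media are reported.

Confirm the finding by complementation, by counting flagella in electron micrographs and by measuring swimming in 0.4% MH agar. Brain heart infusion and Brucella agars can conceal or even reverse a swimming defect.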